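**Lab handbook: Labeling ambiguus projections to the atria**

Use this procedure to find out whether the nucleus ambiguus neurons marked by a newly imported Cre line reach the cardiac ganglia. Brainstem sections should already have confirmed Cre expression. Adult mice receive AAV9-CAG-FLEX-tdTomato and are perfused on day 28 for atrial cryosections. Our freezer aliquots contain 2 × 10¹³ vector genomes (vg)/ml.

Recording "dose tolerated" after one healthy week would be premature. Abrupt AAV toxicity has been reported in this region two to three weeks after surgery.

1. Mix 1 µl stock with 9 µl cold sterile PBS, because lower doses reportedly avoid this.
2. Inject 50 nl at three right-sided sites, 300 µm apart rostrocaudally, because cardiac neurons are scattered.
3. Pilot each lot through day 28, checking weight, breathing and activity daily against preset humane endpoints, because safe limits are unknown.
4. Immunostain for tdTomato and the ganglion marker PGP9.5, so faint axons show without extra virus.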